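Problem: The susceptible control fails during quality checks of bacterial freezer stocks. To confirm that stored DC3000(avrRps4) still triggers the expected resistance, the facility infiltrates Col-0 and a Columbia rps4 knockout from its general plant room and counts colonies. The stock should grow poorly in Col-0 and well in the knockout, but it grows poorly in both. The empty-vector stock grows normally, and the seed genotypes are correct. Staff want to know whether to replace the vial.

Likely cause: The room may be slightly too cool for this control. At 22°C, Columbia can hold back these bacteria without RPS4, helped in part by SNC1, a temperature-sensitive resistance gene specific to the accession. At 24°C that cover can disappear, leaving the knockout fully susceptible and wild type resistant. A new vial would not fix this.

Remedy:

1. Raise fresh plants at 24°C and keep them there after infiltration. This is the essential change. Include a 22°C set, consecutively if only one cabinet is free. Do not overshoot, because Col-0 itself becomes susceptible by about 28°C.

2. Place a logger among the rosettes, since the display may not reflect their temperature. Maintain 70% humidity, eight-hour days and a steady 90–140 µmol photons/m²/s.

3. At four weeks, infiltrate both genotypes with each stock separately at 5×10⁴ CFU/mL. Plate samples immediately and after two and four days.

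4. Express protection as the average log10 count for empty vector less the average for avrRps4. The amount by which Col-0's protection exceeds the knockout's is the RPS4-dependent portion.

5. Accept the stock if Col-0 is protected and the knockout reproducibly loses protection. If both stay well protected, try a little warmer before deciding that another gene always substitutes. If Col-0 has none, investigate overheating, the inoculum and the stock. If a mutant suppresses even the empty-vector strain, suspect heightened basal defense.

6. If the source of the extra resistance matters, test wild type, rps4, an SNC1 knockout and the double mutant at both temperatures. Examine paralogs such as RPS4B likewise, because SNC1 explains only some of it.

Limits: Not all laboratories find this switch, so validate it in your facility before making it a release criterion. Accessions without functional SNC1 may show no shift, and some resistance can outlast warming. Enter the accession and measured temperature on every stock record.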